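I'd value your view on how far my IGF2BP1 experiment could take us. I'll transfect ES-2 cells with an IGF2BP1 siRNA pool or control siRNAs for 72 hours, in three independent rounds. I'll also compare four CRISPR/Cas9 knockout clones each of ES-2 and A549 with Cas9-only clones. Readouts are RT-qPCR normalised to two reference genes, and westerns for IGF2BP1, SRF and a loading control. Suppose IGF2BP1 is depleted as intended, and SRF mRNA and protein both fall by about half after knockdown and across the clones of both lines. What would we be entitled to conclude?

Let's imagine our conclusion proves wrong despite clean controls, and work backwards. The westerns confirm that IGF2BP1 is gone, but they can't show what else the reagents hit, and neither control siRNAs nor Cas9-only clones share those off-target effects.

For that to fool us, the siRNA pool and the guides would have to lower SRF independently, through different sequences and mechanisms, by about the same amount. The guide effect would also have to recur across clones in two lines. Either reagent alone could mislead us, but that coincidence is very unlikely.

We might also have picked clones that happen to express little SRF. However, four clones per line make that improbable, and the 72-hour knockdown involves no cloning at all. A normalisation error is similarly hard to sustain when two reference genes and a separate protein readout agree.

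We would therefore be entitled to conclude that IGF2BP1 is needed to maintain normal SRF mRNA and protein levels in ES-2 and A549 cells, with its loss roughly halving both. Whether it acts directly, by binding and stabilising the transcript, remains open and would take binding and mRNA decay measurements.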